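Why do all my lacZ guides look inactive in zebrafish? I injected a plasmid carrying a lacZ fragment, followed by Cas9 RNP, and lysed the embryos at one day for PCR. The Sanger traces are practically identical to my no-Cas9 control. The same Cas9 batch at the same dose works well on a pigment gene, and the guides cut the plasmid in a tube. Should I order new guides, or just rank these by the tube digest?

Keep the guides and change the DNA preparation. Your lysate includes cytoplasmic plasmid, which probably never gets edited because cutting and repair happen mainly in nuclei. Those copies swamp the trace. Your pigment gene has no such background, and tube digests predict embryo editing poorly.

Repeat with double the RNP, injected separately from the plasmid, and purify nuclei, working cold:

1. Dechorionate 20 day-old embryos and wash three times in 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.
2. Grind in 20 µL of that buffer and pellet at 10,000 × g for 8 minutes.
3. Resuspend in 200 µL, underlay 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat once.
4. Digest the pellet in proteinase K lysis buffer at 55°C for 2–3 hours, then heat at 95°C for 10 minutes.
5. Amplify with backbone primers and analyze with TIDE.

This fix is only lightly tested, so clone your pigment target as a control. Expect somewhat less editing on the plasmid than on the chromosome. If only the chromosome is edited, suspect cytoplasmic carryover or insufficient RNP.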